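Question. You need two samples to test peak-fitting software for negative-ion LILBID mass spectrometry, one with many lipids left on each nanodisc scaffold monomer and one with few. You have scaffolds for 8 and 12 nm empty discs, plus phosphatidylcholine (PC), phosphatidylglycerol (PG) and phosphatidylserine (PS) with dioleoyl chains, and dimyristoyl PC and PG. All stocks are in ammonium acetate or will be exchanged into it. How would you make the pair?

Model answer. Salt adducts could broaden both samples, but the volatile buffer largely removes that concern.

The task invites us to rank molecules by their most conspicuous bonding groups. Such a ranking can fail when the surface that holds them touches mostly some other region, since a bond that could be strong contributes nothing unless it forms. The scaffold chiefly contacts lipid tails, which is a possible, untested reason why headgroups are a poor guide here. Someone choosing dioleoyl PS for the heavy sample and dioleoyl PC for the light one would get nearly equal loads, and might blame the software for failing to distinguish them.

Negative charge and hydrogen bonding do not increase the number of lipids retained. In 12 nm discs, all three dioleoyl lipids give about twenty, so any will serve for the heavy sample. For the light one, use dimyristoyl PG, which gives roughly half that, and assemble it in 8 nm discs to shed another four or five. Dimyristoyl PC is no substitute, because PC stays high with short chains, a fact that the tail explanation would not predict.

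Confirm homogeneous discs by size exclusion. Raise the laser energy until monomers with resolved adducts appear, then fix it. Verify the contrast by subtracting each bare scaffold's half-height width from its lipid-bearing width, on a mass scale, and dividing by the lipid mass.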